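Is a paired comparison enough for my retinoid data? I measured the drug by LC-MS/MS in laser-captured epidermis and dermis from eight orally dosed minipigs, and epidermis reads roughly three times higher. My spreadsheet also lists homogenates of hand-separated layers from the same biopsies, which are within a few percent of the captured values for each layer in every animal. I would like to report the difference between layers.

Rushing to rescale these values would add noise without removing any evident bias. Correction matters when laser capture recovers different fractions of a drug from different tissues, which shows up as unequal shortfalls against matched homogenates. Your homogenates agree with the captured values in both layers, so go ahead with the paired comparison. Take the log of each pig's epidermis-to-dermis ratio, compute the mean and its 95% t interval, and back-transform them. Report that ratio, mention the agreement between preparations, and state that no values were scaled.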